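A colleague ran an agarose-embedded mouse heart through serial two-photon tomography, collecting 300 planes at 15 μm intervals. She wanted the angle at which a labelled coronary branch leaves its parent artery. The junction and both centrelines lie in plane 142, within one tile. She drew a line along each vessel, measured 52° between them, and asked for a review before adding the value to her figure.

Her measurement is appropriate. The concern with angles from this instrument arises when a structure is followed across many cuts. Each plane can sit slightly to one side of the last, possibly because the blade keeps pushing in one direction, until the ends of a smooth-looking stack are a few hundred microns out of register. A vessel descending through that stack acquires a false lean. Measuring such a vessel calls for fluorescent spheres in the embedding medium, whose centres reveal each plane's offset.

Here, both centrelines lie in plane 142. Any offset of that plane moves every point on both vessels equally and leaves the angle between them unchanged. They also share a tile, so no stitching seam crosses the junction.

She should finish in the ordinary way. With the pixel calibration applied, she can take direction vectors u and v pointing downstream along the two vessels and report arccos[(u·v)/(|u||v|)]. Redrawing the lines a few times will show how much the answer depends on her tracing. The value can go into the figure without further alignment.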